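Can a preparation pass inspection after losing the property for which it was made? Endosomes, the cell's uptake vesicles, can be spread into flat membranes for watching viruses fuse. After freezing, they can still bind virus yet fail to support fusion, possibly because the membrane assembles badly. The virus then looks defective.

Mosquitoes will likewise feed on blood made with heated plasma, but the usual rise in transcripts from their resident bacterium, Wolbachia, is missing. Heating disables some blood component, possibly the immune proteins called complement, and the bacterium looks unresponsive.

In each case, a customary temperature step damages a supporting material, and its partner gets the blame.

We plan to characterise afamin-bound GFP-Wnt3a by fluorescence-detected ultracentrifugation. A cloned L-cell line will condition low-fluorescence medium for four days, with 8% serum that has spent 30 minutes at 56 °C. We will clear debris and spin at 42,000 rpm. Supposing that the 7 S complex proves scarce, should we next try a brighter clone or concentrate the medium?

Both proposals keep a heated supporting material. Since proteins differ in heat tolerance, serum can go on nourishing cells after one of its other functions has faded. It corresponds to the endosomes or the plasma, and Wnt3a to the wrongly blamed partner. We would underestimate complex formation and perhaps discard a good clone. Neither proposal repairs the serum, and concentration can itself alter assembly.

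Change the serum first. Heating at 56 °C reduces the 7 S complex, probably by damaging afamin, and leaves mostly high-molecular-weight Wnt3a. Unlike the spoiled membranes, this material appears to remain functional, and Wnt-binding proteins can dissociate it. Condition three media from one serum lot: unheated, heated, and heated plus purified afamin. Run them without detergent or concentration, and compare fractions of total area. The first and third should show a stronger 7 S peak, but expect about half the signal in large assemblies even with intact afamin.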